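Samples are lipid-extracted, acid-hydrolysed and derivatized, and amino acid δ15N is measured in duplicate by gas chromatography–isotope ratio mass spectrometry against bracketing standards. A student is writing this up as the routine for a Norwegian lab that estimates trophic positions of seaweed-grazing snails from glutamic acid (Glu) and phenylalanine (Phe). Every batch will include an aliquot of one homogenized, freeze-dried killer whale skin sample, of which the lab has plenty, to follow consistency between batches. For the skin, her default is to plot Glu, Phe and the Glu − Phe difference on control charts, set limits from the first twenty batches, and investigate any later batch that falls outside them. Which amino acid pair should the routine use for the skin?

The skin is there to reveal whether the procedure changes between batches in a way that affects the snail results. For that, it has to be uniform, last long enough, give measurable peaks and respond to the errors that matter for the snails. It is one homogenized, plentiful sample, which covers the first two, and protein-bound nitrogen in freeze-dried material has little opportunity to change isotopically.

My first doubt is whether Glu and Phe suit a killer whale, since trophic discrimination in a marine mammal need not match that in a grazing snail. But nobody is calculating the whale's trophic position. Each aliquot is compared with earlier aliquots of the same powder, so its Glu − Phe difference only has to be constant. A pair that better described whale ecology could stay steady while a problem with Glu or Phe shifted every snail estimate.

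The less established assumption is that skin behaves enough like snail tissue analytically. It is rich in protein containing both amino acids. Phe will probably be the smaller, noisier peak, but that is also expected in snails and is a reason to monitor it. Skin may carry more fat, but the method includes lipid extraction, and any constant matrix offset is absorbed into the chart's centre line. The skin cannot reveal an interference peculiar to snails, though changing the pair would not fix that. It does share their hydrolysis, derivatization and measurement, where batch-wide shifts would arise.

Could the charts hide such a shift? The difference alone would miss Glu and Phe moving together, but she also plots each separately. Conversely, small opposing shifts show up in the difference, which is what enters the trophic position calculation. Twenty batches give a reasonable starting estimate of between-batch scatter, and drift during that period would be visible on the plots. The skin needs no certified value, because the bracketing standards provide the calibration.

I find no reason to alter her default. The routine should use Glu and Phe for the skin, charting both and their difference exactly as she proposes.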